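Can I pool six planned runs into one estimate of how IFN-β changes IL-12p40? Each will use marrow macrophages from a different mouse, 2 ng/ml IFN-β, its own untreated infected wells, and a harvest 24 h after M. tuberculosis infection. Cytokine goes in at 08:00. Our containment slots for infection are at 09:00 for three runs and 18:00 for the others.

Best answer: Most people would worry about baseline differences between mice, but your within-run controls allow for those.

What your bookings change is the delay between treatment and challenge. Runs with different delays need not be replicates, because an inhibitory signal can become an enhancing one given enough notice, possibly through priming. Your morning runs have a one-hour lead and your evening runs a ten-hour lead. Averaging them could make two real effects look like noise around nothing.

In this system, IFN-β close to infection suppresses IL-12p40 and TNF-α, while 8–12 h of pretreatment boosts them, although IL-10 rises in both cases. For a single estimate, move the evening runs' addition to 17:00 and label the result as a one-hour lead. Better still, put both leads into every run, with identical washes and one infection time. Calculate treated-to-untreated ratios and pool only within a lead, expecting values below one at 1 h and above one at 10 h. Neither estimate should be used to predict receptor deletion.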